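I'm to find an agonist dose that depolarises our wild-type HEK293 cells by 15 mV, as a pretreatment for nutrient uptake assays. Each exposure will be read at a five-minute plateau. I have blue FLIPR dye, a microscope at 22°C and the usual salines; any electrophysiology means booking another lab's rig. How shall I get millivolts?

The dye's sluggishness is the obvious worry, but seconds won't matter at five minutes. What matters is that my standards will have voltages supplied by theory. Whatever I impose wrongly, the fitted numbers will bend to accommodate. Memory researchers meet this when they preset how many spots attract remembered dot positions, and the fit misplaces the spots.

If I raise K⁺ and assume more depolarisation than occurs, the dye will seem insensitive. I'll overestimate responses and choose too low a dose.

Nernst calibration can land within about 10% of clamp, but needs K⁺ dominance, which even HEK cells don't guarantee. I'll substitute 15, 30, 60 and 120 mM K⁺ for Na⁺ and regress ln(F/F0) on ln K⁺ with an intercept. The slope, the magnitude of the dye's apparent charge, should approach 0.7. At 1 or more I'll suspect underestimated changes. Well below 0.6, I'll book that rig before choosing a dose.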